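To learn what a gene does in the kidney, mouse geneticists delete it there with a driver such as γGT-Cre. But this driver can also act in the spine, which routine checks omit. Spinal deletion possibly explains deformities that would otherwise be attributed to the kidney. More generally, anything certified as selective after a short survey may also select something that was never surveyed.

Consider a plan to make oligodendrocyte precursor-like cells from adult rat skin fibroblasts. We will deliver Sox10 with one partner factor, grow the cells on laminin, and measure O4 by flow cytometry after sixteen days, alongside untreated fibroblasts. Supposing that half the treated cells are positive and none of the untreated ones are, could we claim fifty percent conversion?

Our O4 antibody corresponds to the driver, and the untreated fibroblasts to the routine check. The place we haven't looked is a cell that expresses Sox10 but hasn't converted. In rat adipose stromal cells, Sox10 alone produces just such cells, proliferating and O4-positive. Fibroblasts may do the same, so fifty percent could be a large overestimate, and the partner might contribute nothing. We could claim only O4 induction.

In the adipose system, cocktails are ranked by morphology and myelin-associated glycoprotein, MAG, no sooner than three to four weeks. MAG rises unusually early there and is missing beforehand, whereas MBP, MOG, CNPase and O1 are already present. To see whether this transfers, add vector-only and Sox10-only wells, and use microscopy at four and six weeks. Drop any marker that is common in either control. If MAG survives that test, count as converted only the MAG-positive cells with compact bodies and branches.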